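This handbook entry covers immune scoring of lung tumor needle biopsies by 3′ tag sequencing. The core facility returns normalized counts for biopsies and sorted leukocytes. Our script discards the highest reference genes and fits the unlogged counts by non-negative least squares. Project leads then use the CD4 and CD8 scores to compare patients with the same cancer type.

1. Correlate CD4 and CD8 scores across biopsies. Flag r ≤ -0.3, because extreme tumor genes survive reference trimming and can dominate squared error, driving the scores apart.
2. If flagged, list each biopsy's highest remaining signature gene, since the culprits can differ between patients.
3. Exclude all listed genes from every biopsy and reference to keep scores comparable. Refit, and repeat until r exceeds -0.3.
4. Pool the subsets only if this fails or exhausts their markers, since pooling loses information.
5. Document exclusions and both correlations, and compare with staining, because this heuristic does not guarantee accuracy.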